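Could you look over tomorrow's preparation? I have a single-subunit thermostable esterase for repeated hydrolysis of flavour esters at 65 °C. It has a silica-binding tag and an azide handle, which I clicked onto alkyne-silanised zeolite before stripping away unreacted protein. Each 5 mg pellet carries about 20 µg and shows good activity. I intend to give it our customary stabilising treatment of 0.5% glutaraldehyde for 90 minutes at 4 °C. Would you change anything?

A hasty answer would see a tagged enzyme on zeolite and raise your glutaraldehyde to 10%, risking clumps and lost activity for no gain in attachment. That strength can be necessary when the reversible tag is the sole connection to bare zeolite. With no surface amines available, the proteins must then be knitted together, and a weak, brief, cold treatment leaves many free to escape.

Your click reaction has already bonded the esterase covalently to the support, and it has no partner subunits to lose. I would keep your customary dose.

1. Assay the starting particles and save an untreated portion.
2. Dilute 10 µL of 25% glutaraldehyde with 490 µL of phosphate buffer, and add 100 µL to each pellet.
3. Mix for your planned 90 minutes at 4 °C, then remove the reagent with three buffer washes.
4. Assay again to find what the treatment cost in activity.
5. Follow treated and untreated particles through successive ester hydrolyses at 65 °C to see whether the step improves their working life.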